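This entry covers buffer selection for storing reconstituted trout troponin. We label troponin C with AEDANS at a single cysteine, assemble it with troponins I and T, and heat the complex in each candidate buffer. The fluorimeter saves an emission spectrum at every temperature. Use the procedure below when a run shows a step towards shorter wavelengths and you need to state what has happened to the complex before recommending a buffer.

1. Measure free labelled troponin C and the assembled complex, unheated, in every buffer. The interpretation depends chiefly on this comparison. Blue shifts are commonly read as burial, yet a liberated subunit can be the bluer form, as with myosin essential light chain. That example rests on little evidence and may not carry over to troponin. Release alone can explain a blue step only if your free subunit is bluer.

2. Excite at 365 nm and track L = I450/I535, because a ratio follows colour independently of overall brightness. After normalization, fit P(T) = 1 − 1/[1 + exp((T − T0.5)/d)] and log the midpoint T0.5 and width d.

3. Run troponin C alone through the temperature programme. A step here could belong to the subunit itself, while its absence implicates the complex.

4. Move the label between sites near and remote from the subunit contacts. A shared transition argues against purely local loosening.

5. Try an equal weight of αB-crystallin and confirm that it delays turbidity. An unmoved dye step is then unlikely to come from aggregates.

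6. Cool aliquots taken at successive temperatures, centrifuge them at 140,000 g for 20 minutes and analyse the soluble fractions on gels. Troponin C remaining without its partners supports release. The test works only once the partners aggregate, and they may drag some down, so neither timing nor yield is exact.

7. Check against calorimetry and tryptophan emission (I320/I365), because the dye can overlook transitions. Establish which subunits contain tryptophan before assigning that signal, and exclude crystallin, which contributes its own. Keep all ramps equal, for example at 1°C/min, because irreversible transitions shift with heating rate.

8. Enter “probable dissociation” only when the checks concur, and rank buffers by midpoint only when they show the same event. Do not record whether unfolding came first, since this procedure cannot tell.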